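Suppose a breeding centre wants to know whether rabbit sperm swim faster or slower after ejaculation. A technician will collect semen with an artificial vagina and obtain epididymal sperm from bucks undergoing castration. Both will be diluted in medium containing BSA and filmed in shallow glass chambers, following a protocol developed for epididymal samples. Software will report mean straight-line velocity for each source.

**1. Why might the averages mislead?**

In mice, most fresh ejaculated sperm taken from the uterus attach to glass by the head despite BSA, while few epididymal sperm do. Rabbit sperm could differ in the same way. Attached cells barely advance, so including a population that is half attached cuts mean straight-line velocity by about half.

**2. Would discarding stationary tracks solve that?**

No. The result would then describe only the cells that escaped attachment, which need not represent the ejaculate. The cells should be free before they are measured.

**3. What should the technician do first?**

She should coat slides and coverslips with 0.5% (w/v) agarose in purified water and dry them overnight. This permits tracking in mice, though its benefit for rabbits needs confirming. She should split one fresh ejaculate between ordinary and coated chambers of equal depth, count fixed heads among about 200 motile cells in each, and verify equally vigorous beating. She should then film both sources on one surface that holds few fresh ejaculated cells, reporting attached fractions with the velocities.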